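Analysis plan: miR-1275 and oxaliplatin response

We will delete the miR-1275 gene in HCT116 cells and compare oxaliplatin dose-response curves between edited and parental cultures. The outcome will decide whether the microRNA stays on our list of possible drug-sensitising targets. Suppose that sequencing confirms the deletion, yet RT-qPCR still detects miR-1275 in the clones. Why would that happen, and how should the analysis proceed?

Residual signal would not reveal its own cause. Human miR-1275 and miR-4466 are annotated on chromosome 6 and also match transcribed ribosomal DNA, most of which hg38 omits. Those repeats might supply mature microRNA, but their transcripts could instead be paused or rapidly degraded. RT-qPCR can also register longer fragments. Moreover, deleting the annotated gene extinguishes the miR-1275 RT-qPCR signal in MCF-7 cells. Published results diverge between laboratories, so we will establish what holds in HCT116.

This comes before the drug analysis, because an unchanged curve in cells that retain the microRNA could make us drop a useful target.

1. We will require at least two independent clones with sequence-confirmed loss of all annotated copies, to exclude a surviving allele.

2. We will assay mature miR-1275 in clones and parental cells together, with a spike-in and a target-free blank. A run will count only when parental signal clearly exceeds the blank. This comparison determines which clones qualify.

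3. If signal persists, we will sequence small RNAs, keeping reads of 16 nucleotides and longer, to distinguish the mature species from longer fragments.

4. We will query the complete hs1 assembly with the mature sequence, then remap raw reads to the annotated locus and ribosomal DNA without removing rRNA or multimapping reads. Only reads reaching into sequence that differs will be assigned to a locus.

5. We will inspect nascent RNA data for transcript ends matching the microRNA. This mapping approach, whose performance against alternatives is untested, will serve to nominate candidates. We will name a source only after testing it directly.

Clones that retain substantial mature miR-1275 will be reported as locus deletions with residual microRNA, and will not be used to reject the target. Where signal falls to the blank, we will regard the annotated gene as the main source in HCT116 and base the decision on those clones' oxaliplatin curves.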